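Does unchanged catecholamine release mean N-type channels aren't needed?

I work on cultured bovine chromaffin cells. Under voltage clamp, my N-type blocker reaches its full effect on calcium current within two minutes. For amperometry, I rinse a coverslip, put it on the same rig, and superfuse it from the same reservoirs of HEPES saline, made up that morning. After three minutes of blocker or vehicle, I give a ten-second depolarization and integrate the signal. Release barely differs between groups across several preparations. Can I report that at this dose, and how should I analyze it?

Best answer: Yes, your dose is justified, and an ordinary comparison with vehicle will do.

A negative blocker result can mislead when the concentration comes from saline recordings but the biological assay runs in culture medium. Much of the effect can disappear there, sometimes within minutes and with no serum present. Those experiments need block measured with drug incubated in the actual medium before a null means much.

Your cells are rinsed and then bathed from the very reservoirs that gave you block under voltage clamp. The solution is continually renewed, and three minutes exceeds the time needed for the full effect. The drug never meets culture medium, so you have no reason to recalibrate. Raising the concentration would only increase the risk of hitting other calcium channels.

I would proceed like this:

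1. Apply the same exclusion rules to both groups, such as unstable baseline or excessive electrode noise, preferably without knowing the treatment.
2. Subtract the baseline and integrate the amperometric current over a fixed window from stimulus onset. This gives the charge for each cell.
3. Average the cells within each treatment and preparation. Cells from one preparation are not independent biological replicates.
4. For each preparation, calculate percentage inhibition as 100 × (1 − mean charge with blocker / mean charge with vehicle).
5. Report mean inhibition across preparations with a 95% confidence interval, and show the calcium current recordings beside it.
6. Compare the upper limit with the smallest inhibition you would consider biologically important. If the interval still includes that value, you need more preparations to settle the question.

If it excludes that value, conclude that N-type current is not required for most of the release evoked by this stimulus. Keep the claim to ten-second depolarizations, since brief stimuli may rely on a different mix of channels.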